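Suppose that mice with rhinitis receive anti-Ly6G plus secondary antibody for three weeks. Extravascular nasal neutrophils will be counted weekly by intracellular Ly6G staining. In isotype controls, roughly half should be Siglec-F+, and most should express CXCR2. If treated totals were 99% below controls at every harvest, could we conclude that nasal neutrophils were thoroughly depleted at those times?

Masking by injected antibody could mimic depletion, but intracellular staining avoids that.

The count does combine two populations, and such sums can disguise unequal responses. This regimen can reduce Siglec-F+ cells more consistently than Siglec-F− cells, for unknown reasons. Laboratories' findings are mixed, so partial depletions should be checked subset by subset at each timepoint.

For a total to hide a spared population, however, it must contain enough survivors. Here, every 100 control neutrophils include about 50 of each kind, and only one cell remains after treatment. Whichever kind it is, both have fallen by at least about 98%. The total is sufficient, and thorough depletion can be reported for all three harvests.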